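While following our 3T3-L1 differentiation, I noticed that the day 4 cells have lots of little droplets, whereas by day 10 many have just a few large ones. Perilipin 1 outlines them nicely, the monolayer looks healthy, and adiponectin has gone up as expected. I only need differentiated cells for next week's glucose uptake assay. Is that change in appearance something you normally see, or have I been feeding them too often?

Yes, that's normal, and it isn't a sign of overfeeding. As 3T3-L1 adipocytes mature, their small droplets grow and fuse into a few large ones. With good perilipin 1 staining and rising adiponectin, your cells are doing what they should.

For next week:

1. Keep feeding every two to three days, pipetting gently down the wall because fat-laden cells lift easily.
2. Run the assay early in the week if you can, ideally by about day 14, as older cultures can become less insulin responsive.
3. If your maintenance medium contains insulin, leave it out for at least two days beforehand to keep basal uptake low.
4. On the day, serum-starve for two to four hours, rinse into glucose-free buffer and compare basal uptake with 100 nM insulin for 20 to 30 minutes.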